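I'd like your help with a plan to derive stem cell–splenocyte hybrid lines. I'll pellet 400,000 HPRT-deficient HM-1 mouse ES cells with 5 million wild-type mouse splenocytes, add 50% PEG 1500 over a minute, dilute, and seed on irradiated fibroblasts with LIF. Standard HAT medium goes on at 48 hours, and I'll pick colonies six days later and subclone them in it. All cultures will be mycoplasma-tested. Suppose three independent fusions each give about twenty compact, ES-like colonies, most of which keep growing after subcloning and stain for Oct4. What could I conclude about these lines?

HAT selection was made routine with myeloma fusions, where it relies on one parent being stably HPRT-deficient and the other being unable to keep dividing. Your cells meet both conditions. HM-1 carries an Hprt deletion, so reversion is not a realistic source of twenty colonies per fusion, and HM-1 cells fused to each other remain deficient. Splenocytes have HPRT, but LIF and feeders will not turn them into proliferating, compact, Oct4-positive colonies. The irradiated fibroblasts cannot form colonies either.

One difference from myeloma cells is that ES cells readily form gap junctions, so HPRT-positive neighbours could pass them nucleotides. This might briefly spare some unfused cells touching feeders or hybrids. To mislead you, though, it would have to sustain whole expanding colonies through six days of HAT, dissociation and regrowth under continued selection. That is unlikely, and subcloning should remove such passengers. Your yield of about one colony per 20,000 ES cells is also reasonable for PEG fusion.

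You could conclude that you have reproducibly derived HAT-resistant, ES-like lines that are almost certainly ES cell–splenocyte hybrids, with the splenocyte supplying functional Hprt and the ES phenotype dominating. Expect them to be near-tetraploid, which chromosome counts and parental markers would document, along with any chromosome loss. Oct4 staining alone does not establish full pluripotency or complete reprogramming of the splenocyte genome, since the protein could come from the ES alleles. Those further claims would need differentiation assays and allele-specific expression.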